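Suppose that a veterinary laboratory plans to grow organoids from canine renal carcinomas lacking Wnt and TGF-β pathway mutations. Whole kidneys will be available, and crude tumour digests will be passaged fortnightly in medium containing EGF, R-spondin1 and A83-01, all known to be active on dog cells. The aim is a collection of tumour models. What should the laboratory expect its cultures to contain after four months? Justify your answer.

Species compatibility of the supplements need not detain us, since their activity is given. The important feature is that wanted and unwanted cells will multiply together under conditions never compared on the two. Even a modest growth advantage compounds, and an unmutated pathway does not prove that a cell needs that pathway manipulated.

The crude digests probably include normal tubular cells, so some flourishing cultures may become largely normal and be mistaken for cancer models. Human experience supports this suspicion. Adult renal carcinomas form organoids without R-spondin1 or A83-01, whereas normal kidney grows better with each. They generally do need EGF, although VHL loss would suggest otherwise. Human tumour cells are therefore favoured by retaining EGF and removing the other two. As the mechanism is unknown, the canine outcome cannot be stated with confidence.

The laboratory should find out by culturing several tumours and uninvolved kidney separately, at equal cell numbers, in complete medium and with each factor left out in turn. Two-week counts should be divided by the same sample's count in complete medium. If dogs resemble humans, losing R-spondin1 or A83-01 should leave tumour ratios near one and lower normal ratios, while losing EGF should harm the tumours. Selective omissions should then be combined over several passages, with tumour mutations tracked throughout.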